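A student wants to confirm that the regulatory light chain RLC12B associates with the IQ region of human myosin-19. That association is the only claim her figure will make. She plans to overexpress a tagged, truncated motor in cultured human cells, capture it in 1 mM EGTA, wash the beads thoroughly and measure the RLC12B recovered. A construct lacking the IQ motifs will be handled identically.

**1. When would this design mislead her?**

It would mislead her if she took the result as a complete list of the light chains that the motor needs. Heavily washed EGTA pulldowns of this construct do not enrich calmodulin, although the purified motor needs added calmodulin to move actin at full speed in EGTA. Someone preparing active motor should run a parallel pulldown in 1 mM calcium and keep candidates from either buffer. Their gliding assays should contain EGTA and 4 µM calmodulin, without extra RLC12B, which slows the supplemented motor.

**2. Does her question call for the calcium condition?**

No. She is asking only about RLC12B, which binds the middle IQ motif and is enriched with or without calcium. Whether calmodulin also turns up has no bearing on that claim.

**3. What should she do?**

She should compare RLC12B recovery between the two constructs, checking that similar amounts of each were captured. Enrichment over the IQ-free control supports association with the IQ region. She can run the EGTA experiment exactly as planned.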